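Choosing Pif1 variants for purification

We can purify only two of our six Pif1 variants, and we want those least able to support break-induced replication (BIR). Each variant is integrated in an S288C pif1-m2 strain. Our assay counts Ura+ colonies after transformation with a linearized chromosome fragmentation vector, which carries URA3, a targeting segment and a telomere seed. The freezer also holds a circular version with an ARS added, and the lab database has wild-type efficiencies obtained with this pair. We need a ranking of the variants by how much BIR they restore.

The usual approach is to divide linear-vector colonies by colonies from the circular ARS version, but that circle keeps the telomere seed and can yield no transformants in pif1-m2, although it needs no repair. A zero leaves the efficiency undefined. A low count inflates it, so a weak variant could look competent and be passed over.

1. Use a CEN/ARS URA3 plasmid without telomeric sequence, such as pRS316, to measure competence. Ordinary centromeric plasmids can transform pif1-m2.
2. Include wild type and the pif1-m2 parent alongside the variants. Leave out the database values, because a control that transforms better lowers every ratio and would distort the rescue scale.
3. Split each competent preparation. Give one portion 100 ng of linear vector and another 100 ng of pRS316, so that both counts describe the same cells.
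4. Set dilutions from a pilot, since pRS316 may outperform the old circle even in wild type. Include that circle in the pilot, plating the whole of each mutant transformation undiluted. Its failure is known for one vector in S288C, and your variants may behave differently.
5. Read the raw counts first. Failure of both circles suggests poor competence or a selection problem. Failure of only the seeded circle, only in mutants, suggests an incompatibility and says nothing about BIR. The seed is the likely cause, but proving this requires the same backbone without it.
6. Calculate E = (linear colonies / fraction plated) / (pRS316 colonies / fraction plated) in at least three independent experiments.
7. Calculate rescue as (variant E − parent E) / (wild-type E − parent E). Use the measured parent value, because pif1-m2 may retain some BIR.
8. Take the two variants with the lowest rescue forward, repeating the assay if their ranks are uncertain.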